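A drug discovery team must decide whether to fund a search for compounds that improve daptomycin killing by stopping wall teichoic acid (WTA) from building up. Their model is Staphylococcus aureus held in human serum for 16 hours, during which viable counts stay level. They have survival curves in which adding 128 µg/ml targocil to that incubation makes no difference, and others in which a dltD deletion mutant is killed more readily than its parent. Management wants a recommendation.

**Question 1. Do the targocil curves justify dropping the project?**

They do not, because nobody has shown that accumulation stopped. Targocil inhibits the exporter TarG, but in non-replicating cells in serum even this dose can leave D-alanylated WTA above broth levels. The reason is unknown. Neither its place in the pathway nor its broth potency guarantees a block, and cells that are not dividing offer no growth readout of drug activity.

**Question 2. What experiment would support a decision?**

The team should inhibit the first enzyme, TarO, with tarocin A1 at 64 µg/ml and, separately, tunicamycin at 128 µg/ml for the whole incubation. Exponential broth cells and serum-only cells serve as controls, with one serum batch throughout. Viable counts must confirm that the doses are sublethal.

Next, they extract WTA from equal cell numbers, quantify it by native polyacrylamide electrophoresis with alcian blue, and measure D-alanine enzymatically in those extracts. For both readouts, the fraction of the rise remaining is (inhibitor − broth)/(serum − broth). Unless it is near zero, they adjust the dose or inhibitor. This check is essential because support for the starting doses comes from only one strain background and incubation time.

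Finally, they challenge all groups with daptomycin in serum, so that protein binding is equal, and measure peptidoglycan by dry weight or fluorescent D-amino acid incorporation.

**Question 3. How should the outcome guide funding?**

If both verified blocks improve killing while peptidoglycan still accumulates, the project has support. An effect of tunicamycin alone is doubtful, since it can also inhibit peptidoglycan synthesis. If tolerance survives both blocks, as it well may, preventing WTA buildup is a poor strategy in this model. The mutant does not overturn that conclusion. It lacks D-alanylation from the outset and can accumulate less peptidoglycan, whereas the inhibitors leave pre-existing WTA in place.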